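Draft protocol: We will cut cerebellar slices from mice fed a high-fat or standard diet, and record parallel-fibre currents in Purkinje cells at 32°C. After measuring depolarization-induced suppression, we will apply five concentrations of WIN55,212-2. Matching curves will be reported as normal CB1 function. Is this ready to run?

Comments: Not quite, since normality is judged with a single, very effective stimulus. When even a weakened system can pass a test, unequal samples look equal. Membrane biologists meet this when both loosely and tightly raft-associated proteins resist cold detergent, and only an intermediate temperature separates them.

WIN may be just as forgiving, so you could clear a damaged receptor and blame endocannabinoid production. In hippocampal cultures, its curve can remain unchanged through a CB1 loss that nearly eliminates endocannabinoid signaling, probably because it needs few receptors. Even its EC50 can hold, so intermediate concentrations are no safeguard. Findings vary between labs, and in cerebellum this is a suspicion to check:

1. Add curves for the endogenous agonist 2-AG and the partial agonist THC.
2. Pilot 0.1–10 µM and 0.01–1 µM respectively, extending these culture ranges as slices require.
3. Stimulate at 0.1 Hz, since faster rates weaken partial-agonist inhibition.
4. Compare EC50s and maxima, and call CB1 function normal only if all three agonists agree.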